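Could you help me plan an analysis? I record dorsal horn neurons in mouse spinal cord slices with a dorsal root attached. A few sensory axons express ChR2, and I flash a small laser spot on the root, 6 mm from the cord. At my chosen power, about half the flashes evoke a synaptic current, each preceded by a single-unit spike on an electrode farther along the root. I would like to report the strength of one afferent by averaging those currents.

Your average is appropriate. Threshold flashes become a concern when they strike the terminal itself, where release can be late, jittery and miniature-sized. That calls for a small spot and amplitudes from the recruitment plateau, although evidence for the effect is mixed and needs checking in each preparation. Your light lands 6 mm away, so the terminals receive an ordinary propagated spike.

Proceed with standard minimal stimulation. Verify a constant spike-to-current delay, and check that slightly brighter flashes leave success amplitude unchanged. Then align on the spike and average the successes.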